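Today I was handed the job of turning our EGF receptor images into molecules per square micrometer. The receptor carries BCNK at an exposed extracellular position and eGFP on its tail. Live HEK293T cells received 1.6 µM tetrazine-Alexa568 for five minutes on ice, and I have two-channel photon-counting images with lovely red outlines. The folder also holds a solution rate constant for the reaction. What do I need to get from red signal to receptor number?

These receptors were labeled on living cells, where solution kinetics overpredict yield. A burst lasting a minute or two gives way to a crawl, so I expect roughly 20% labeling and a fivefold undercount. Extra dye, time or warmth brings diminishing returns, and extra dye can injure cells.

I will measure each fluorophore's molecular brightness B by fluorescence correlation spectroscopy, unquenching the dye with BCNK first. Within one membrane mask, N = mean counts/(dwell time × B). I then divide dye density by the labeled fraction, N(dye)/[N(eGFP)/0.8]. Labs report mixed yields, so I must check ours.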